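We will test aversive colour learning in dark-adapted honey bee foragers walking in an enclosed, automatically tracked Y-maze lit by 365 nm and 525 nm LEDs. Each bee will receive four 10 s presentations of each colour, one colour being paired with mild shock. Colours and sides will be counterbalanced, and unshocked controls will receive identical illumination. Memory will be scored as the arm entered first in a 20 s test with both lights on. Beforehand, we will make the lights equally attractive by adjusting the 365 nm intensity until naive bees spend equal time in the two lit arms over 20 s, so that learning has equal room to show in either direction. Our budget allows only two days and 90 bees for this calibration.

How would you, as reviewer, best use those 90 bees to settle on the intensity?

The calibration balances time spent in each arm, whereas memory is scored by first entry. These need not balance at the same intensity. First entry reflects which light draws a bee from the junction, while residence time also reflects how fast she walks, whether she lingers near the LED and how her eyes adapt. Bees could mostly enter the ultraviolet arm first and still divide their 20 s evenly. That would leave little room to show learned avoidance of green, which is the problem the calibration is meant to prevent.

Counterbalancing sides deals with a turning bias, and the unshocked controls will reveal any baseline colour preference, but neither restores room lost to a lopsided baseline. The attraction of residence time is that a continuous measure can be more precise than one binary choice per bee. However, 90 choices near the balance point estimate a proportion to within roughly ten percentage points at 95 percent confidence. Searching across intensities will cost some precision, but this should still be enough to avoid a serious floor or ceiling. The tracker already records first entry, so the change costs nothing.

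I would therefore calibrate on first entry, testing each bee once, with green fixed and the ultraviolet side balanced as planned. On the first day, use about 45 bees in a staircase, lowering the ultraviolet after an ultraviolet choice and raising it after a green choice, initially in threefold steps and then in smaller ones. On the second day, divide the remainder between the estimated balance point and one intensity on either side. Fit a single logistic curve of choice against log intensity to all the data, and adopt the intensity giving 50 percent.

My one precaution is to give these bees the same dark adaptation and eight unshocked presentations as the controls before their choice, since that exposure may shift their relative sensitivity to the two lights. I cannot say how far apart the residence and entry balance points will be, but I am confident that entry is the one this experiment needs.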